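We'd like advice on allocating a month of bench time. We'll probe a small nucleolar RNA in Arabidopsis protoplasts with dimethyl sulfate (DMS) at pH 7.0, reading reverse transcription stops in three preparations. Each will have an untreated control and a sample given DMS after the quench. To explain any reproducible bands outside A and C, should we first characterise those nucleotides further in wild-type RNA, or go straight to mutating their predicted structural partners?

Reaction during extraction would be the usual concern, but your quench control will reveal that. Characterise the nucleotides first, because the other route seeks a cause in a residue's neighbours before confirming the residue itself. A cell can change a base's chemistry while leaving its sequence readout intact. Disturbing its neighbours may then affect both the fold and the cell's ability to make that change, so the experiment can't separate them.

For you, the hidden variant would be pseudouridine at a position listed as U. If a mutation prevented its formation and the band vanished, you might announce a tertiary contact that doesn't exist. Pseudouridine appears to favour DMS stops in human RNA, but the mechanism is unknown and other groups' results are mixed. In plants, treat it as a suspicion to test.

Retain the U and G bands in your reported profile. Incubate about 30 micrograms of total RNA, with no DMS exposure, in 0.17 M of the carbodiimide CMCT in urea-bicine-EDTA near pH 9 for 10 minutes at 37 °C. Precipitate, and incubate in 50 mM sodium carbonate with 2 mM EDTA, pH 10.4, for four hours at 37 °C. Map stops against a sample lacking CMCT, repeating the reversal if G and U stops are widespread. Call doubly positive uridines probable pseudouridines, and direct your mutagenesis first at those that respond only to DMS.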